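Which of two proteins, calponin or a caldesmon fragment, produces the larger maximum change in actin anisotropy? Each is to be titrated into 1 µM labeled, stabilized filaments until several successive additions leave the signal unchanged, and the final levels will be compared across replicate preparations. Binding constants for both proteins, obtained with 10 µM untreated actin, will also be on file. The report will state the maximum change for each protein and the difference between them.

Begin by writing the reported quantity in terms of what is measured, to see whether calculated occupancy enters it.

At an added protein concentration L, the filaments carry some true occupancy ν(L). The instrument reads

r(L) = r₀ + g(ν(L)),

where r₀ is the anisotropy of actin alone and g describes how bound protein changes it. The sample sets ν for itself, whatever the analyst believes it to be. When further additions stop changing the signal, the reading is the plateau, rₚ, and the maximum change is

M = rₚ − r₀.

Now let the constants on file predict an occupancy kν, where k = 1 means that they are right. An effect per bound molecule would be calculated as

E = (r − r₀)/(kν),

which is the true value divided by k. This is where transferred constants can mislead. For one fragment of cardiac myosin-binding protein C, k is about 2 on going from concentrated, untreated actin to dilute, labeled, stabilized actin, and the cause is unknown. A claim about E would therefore call for binding measurements under the anisotropy conditions.

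The requested difference between proteins A and B, however, is

D = M(A) − M(B).

Every term is a direct reading, and k appears nowhere. Neither the size nor the origin of any error in predicted binding can affect D. The ordinary procedure follows.

1. Measure r₀ for each actin preparation.

2. Titrate each protein until the signal is level, as planned.

3. Average the readings on the level portion to obtain rₚ, and subtract r₀.

4. Calculate D for each preparation, and report its mean and confidence interval.

The result compares maximum effects and makes no statement about how many bound molecules produce them. Compare the observed plateaus directly, with no additional binding experiment.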